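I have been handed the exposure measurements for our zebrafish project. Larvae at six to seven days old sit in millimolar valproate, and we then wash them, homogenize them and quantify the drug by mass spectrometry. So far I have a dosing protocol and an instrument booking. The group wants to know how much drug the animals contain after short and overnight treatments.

My instinct is to draw a curve rising to a plateau, but that assumes fixed uptake and elimination rate constants. These animals have working livers and kidneys, and neither constant need hold. I should plan for only 1–3% of the bath concentration inside, with levels tripling between 5 min and 1 h, then falling back by 18 h.

I will sample those times, add 3 h and 8 h to find the peak, and calibrate down to 0.1% of the bath. Laboratories do not all agree, so my time course must test whether the decline happens here.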